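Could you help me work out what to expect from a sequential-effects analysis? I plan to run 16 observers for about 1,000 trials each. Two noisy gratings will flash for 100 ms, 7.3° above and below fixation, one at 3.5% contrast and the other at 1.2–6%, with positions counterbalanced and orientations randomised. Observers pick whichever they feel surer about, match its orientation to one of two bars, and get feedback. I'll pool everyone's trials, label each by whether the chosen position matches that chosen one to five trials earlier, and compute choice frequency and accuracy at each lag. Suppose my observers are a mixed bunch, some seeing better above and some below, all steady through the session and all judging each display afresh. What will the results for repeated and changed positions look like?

Repeat-versus-change analysis is most at home with sequences randomised by the experimenter, or with one observer choosing between equally favoured alternatives. It silently assumes that repeats occur half the time by chance and that both labels sample the same observers and positions. Here the labels come from choices, and observers who see better at one position will choose it more often. Counterbalancing the stimuli does not balance those choices.

An observer who independently chooses the better position with probability p repeats with probability p² + (1 − p)². This exceeds one half whichever position is favoured, so opposite preferences do not cancel on pooling. As rough illustrations, a 60:40 preference gives 52% repeats, 70:30 gives 58%, and 80:20 gives 68%. With about 16,000 trials, even the smallest of these would be visible.

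Accuracy inherits the same selection. At 70:30, about 84% of repeats fall at the better position, compared with 50% of changes. If choices at that position are five to ten percentage points more accurate, repeats gain roughly two to three points. Selecting by confidence narrows the accuracy difference between positions, but generally does not remove it when sensitivity really differs.

The pooled results should therefore show more repeats than changes, and probably modestly higher accuracy on repeats, with both effects essentially flat from lag one to lag five. This would resemble persistent attentional priming even though nobody carries anything over between trials. The appropriate baseline comes from shuffling trial order within each observer, keeping each choice paired with its accuracy, and accuracy should be compared within observer and chosen position. Under the stated assumptions, the shuffled data will reproduce the apparent effects, leaving no excess at any lag.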